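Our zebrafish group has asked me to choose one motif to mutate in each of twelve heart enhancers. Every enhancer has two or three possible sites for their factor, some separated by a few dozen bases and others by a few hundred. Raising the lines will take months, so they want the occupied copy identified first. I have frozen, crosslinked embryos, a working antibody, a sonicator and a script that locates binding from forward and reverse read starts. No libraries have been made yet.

The choice of mutation depends on my coordinate error, and that starts with how adapters get onto the DNA. On-bead tagmentation would save time, but it can favor long fragments and mix the strands' 5′ ends across the site. My script could then point to the neighboring motif, and we would raise the wrong fish. I know of no general figure for that extra error, so I can't simply allow for it.

I'll preserve the sonicated ends by ligation. That means shearing short, immunoprecipitating, eluting, reversing crosslinks and purifying, followed by end repair, A-tailing, T4 adapter ligation and indexing PCR. I'll remove dimers, keep short inserts and sequence replicates paired-end.

At strong, isolated motifs elsewhere in the genome, I'll confirm forward-left and reverse-right lobes and measure their separation, d. Moving each strand inward by d/2 and smoothing gives my summits. Summit-to-motif distances and replicate agreement will set my tolerance.

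I'll recommend a mutation only where that tolerance singles out one motif. Closer candidates go back marked unresolved, and distinguishing them may take ChIP-exo.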